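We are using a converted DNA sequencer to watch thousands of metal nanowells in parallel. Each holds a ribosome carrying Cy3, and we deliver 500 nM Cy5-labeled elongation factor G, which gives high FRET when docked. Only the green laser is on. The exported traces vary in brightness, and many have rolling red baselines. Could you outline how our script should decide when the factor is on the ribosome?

Make the script require donor dimming. Factor stuck to the well adds acceptor light without lowering the donor, so an efficiency cutoff would report false docking.

Using corrected intensities, remove donor blinks and bleaching, then find each ribosome's unbound donor level, D0, from its upper plateau's median. Score frames as A × (D − D0)², where A is acceptor and D is donor. Because brightness varies, choose one threshold per trace, between the near-zero baseline and clearly anticorrelated events. Higher scores mean docked. Validation is limited, so inspect the calls in your waviest traces.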